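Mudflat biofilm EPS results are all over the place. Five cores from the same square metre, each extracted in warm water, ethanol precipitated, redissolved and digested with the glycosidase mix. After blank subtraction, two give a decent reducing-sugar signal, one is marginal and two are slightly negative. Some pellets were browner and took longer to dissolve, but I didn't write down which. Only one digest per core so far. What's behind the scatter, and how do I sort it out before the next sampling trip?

My best bet is a small digestion signal sitting on a large, variable background. The brown colour suggests humic material, which absorbs and reacts in reducing-sugar assays. Slightly negative values probably just mean no detectable release, and single digests cannot separate assay noise from differences between cores.

Use the leftover extracts to test these causes, likeliest first:

- The blanks may not match the samples. Digest each extract in triplicate alongside its own boiled-enzyme control, and include enzyme-only and buffer blanks. Look at the raw absorbances. High blanks, or replicates that scatter as much as the cores do, point to the measurement.
- The digests may contain different amounts of EPS, especially if pellets dissolved incompletely. Dissolve overnight at 4 °C with mixing, spin, measure total carbohydrate by phenol-sulfuric acid and load equal amounts. In future, avoid drying pellets hard.
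- Humics, metals or salts may inhibit the enzymes or distort the colour. Spike each extract with glucose after digestion, and separately with a known substrate before digestion. Poor glucose recovery means assay interference, whereas good recovery with poor substrate digestion means inhibition.
- The cores may really differ, since mudflat biofilms are patchy over centimetres. Believe this if replicates agree and both spikes recover well.

The replicates and spikes should take about two days. If you find interference, try a fivefold dilution where the signal allows, or treat with PVPP and dialyse, checking carbohydrate recovery afterwards. If inhibition persists, fractionate one extract by anion exchange, desalt and retest, since other polymers survive precipitation and dialysis and might be blocking your enzymes. If the background still dominates, measure released sugars by HPAEC-PAD. Clean controls and good spike recovery with little release would suggest that the mix does not suit this EPS. Absorbance at 350 nm on the leftovers may also recover your missing record of which were brownest.

On the next trip, slice a fixed depth, such as the top 2 mm, at the same tidal stage, and pool three to five cores per replicate. Record pellet colour, sediment dry weight and chlorophyll a. Take one extra bulk sample to homogenise and extract in triplicate, which will show how much scatter the extraction adds.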